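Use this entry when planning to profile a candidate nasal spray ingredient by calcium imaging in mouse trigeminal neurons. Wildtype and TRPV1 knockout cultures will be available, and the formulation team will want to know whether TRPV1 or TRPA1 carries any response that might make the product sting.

1. Run BCTC-treated wildtype cells (1 µM, starting three minutes early) alongside both untreated genotypes. In unsensitized mouse dorsal root ganglion cultures, TRPV1 deletion nearly eliminates TRPA1 responses to the nitric oxide donor SNAP, which BCTC mostly spares. Mustard oil controls miss this.
2. Pilot each ingredient, scoring amplitude and responder frequency. Labs' results vary with different agonists, so trigeminal screens need their own check.
3. Accept the knockout result when BCTC matches it on both scores. Otherwise, withhold BCTC-resistant responses from the TRPV1 total, since TRPA1 may carry them.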